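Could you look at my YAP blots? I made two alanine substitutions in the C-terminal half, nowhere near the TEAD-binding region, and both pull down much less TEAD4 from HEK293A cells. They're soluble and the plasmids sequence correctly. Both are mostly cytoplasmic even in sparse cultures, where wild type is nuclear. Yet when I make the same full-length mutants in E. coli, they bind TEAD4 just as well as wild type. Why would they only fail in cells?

Most likely, the mutants are being held in the cytoplasm, away from nuclear TEAD4. Your bacterial proteins show that the binding surface works, but they lack mammalian phosphorylation and partners. I can't see the blots here, but from your description I'd consider these causes in order.

1. The mutants are more heavily phosphorylated by LATS, since a substitution can raise inhibitory phosphorylation even hundreds of residues away. Phospho-S127 recruits 14-3-3, which retains YAP in the cytoplasm. Blot your IPs for phospho-S127 and pan-14-3-3, normalised to precipitated YAP. If this is the cause, adding S127A should restore much of the nuclear signal and TEAD4 binding. Compare each double mutant with S127A alone, because removing the inhibition can itself increase binding. Use the 5SA background if rescue is partial.

2. You have disrupted something that promotes nuclear accumulation. Check whether the substitutions touch the PDZ-binding motif at the extreme C terminus or the Src-family site Y357 (Y407 in the longer numbering), or could strengthen a nuclear export signal. Suspect this if the mutants stay cytoplasmic when LATS is blocked.

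3. They bind a cytoplasmic anchor more tightly. Probe the same IPs for AMOT and PTPN14. If either is enriched, test for rescue by knocking it down or mutating YAP's WW domains. This can overlap with the first cause, since both promote LATS activity.

The quickest test needs no cloning. Treat sparse cells expressing wild type or either mutant with the LATS inhibitor TRULI, at about 10 µM for two to four hours, alongside DMSO. Then image them and repeat the co-IP with phosphatase inhibitors, confirming that phospho-S127 has fallen. Rescue of both readouts points to LATS-dependent retention. Keep density and the time since feeding identical, because fresh serum rapidly dephosphorylates YAP.

If that fails, add a strong NLS and confirm that it gets the mutants into the nucleus. Restored binding would show that location is the problem. If they are nuclear and still bind poorly, treat the immunopurified proteins with lambda phosphatase and test them against recombinant TEAD4 to look for an inhibitory phosphorylation.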